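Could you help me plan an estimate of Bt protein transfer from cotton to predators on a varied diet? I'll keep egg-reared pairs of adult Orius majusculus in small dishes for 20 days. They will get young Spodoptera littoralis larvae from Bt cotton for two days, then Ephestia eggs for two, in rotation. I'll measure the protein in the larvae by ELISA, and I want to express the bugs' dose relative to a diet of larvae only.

Most people would start by halving the larvae-only dose. But on this rotation, the bugs remove only about a third as many larvae per prey period, so total removal falls to around a sixth.

Measure that ratio yourself. Run larvae-only, rotating and predator-free dishes with the same surplus of larvae for two or three cycles. Check that losses with larvae-only bugs clearly exceed losses without bugs. Subtract the background, calculate removal per living bug per prey period, and divide the rotating value by the larvae-only value. Multiply by 0.5, the fraction of time larvae are offered. A ratio of 0.3 suggests about 15% of the larvae-only dose.

In the main experiment, include eggs alternating with no prey, with half the replicates starting on each phase. This shows how well the bugs manage without any larvae.

Is the calculation sure to give the true dose? No. It hasn't been validated against ingested protein, missing larvae aren't necessarily eaten, and the number offered can affect removal. Report the count-based figure as a first estimate, and keep larvae-only feeding as your worst case.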